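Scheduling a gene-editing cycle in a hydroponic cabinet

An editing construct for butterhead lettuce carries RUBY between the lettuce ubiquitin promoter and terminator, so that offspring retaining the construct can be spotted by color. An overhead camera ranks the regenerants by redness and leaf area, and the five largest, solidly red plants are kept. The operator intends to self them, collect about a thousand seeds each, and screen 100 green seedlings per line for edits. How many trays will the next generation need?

A quick calculation promises 250 green seedlings from each single-insertion line, when a dozen or none is more realistic. Solidly red lettuce with this cassette tends to set only about 0–50 selfed seeds. The apparent cause is male sterility, which neither leaf area nor yellow pollen rules out. By ranking on redness, the camera has picked the plants most at risk.

Since RUBY is only a marker here, build future constructs with the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, whose pink plants usually set seed. For existing material, keep at least twice the lines needed, including patchy ones. Stagger wild-type sowings, wipe their pollen onto the red plants' stigmas from the first flower, tag those heads, and harvest about two weeks later. Let other heads self.

Count filled seed before assigning trays, expecting tens per line. With one insertion, half the crossed offspring lack the construct, and any edits they inherit will be heterozygous. Genotype them, because silencing can also give green seedlings. The fertility evidence is limited, so record seed set in your own cultivar.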